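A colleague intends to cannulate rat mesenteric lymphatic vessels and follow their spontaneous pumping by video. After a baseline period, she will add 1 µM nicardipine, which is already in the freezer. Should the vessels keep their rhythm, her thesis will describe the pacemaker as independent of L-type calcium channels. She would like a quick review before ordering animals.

Continued pumping would not justify that sentence. Calcium waves in isolated mouse renal pelvis keep most of their frequency and spread in 1 µM nicardipine, yet become undetectable in equally concentrated isradipine, another L-type blocker. Whether lymphatics do likewise needs checking.

She should assign separate vessels to nicardipine, isradipine, the T-type blocker TTA-A2 and vehicle, comparing tenfold steps from 1 nM to 10 µM with each vessel's baseline. Submicromolar suppression by both dihydropyridines would support L-type dependence. Conflicting responses should be described drug by drug, with no channel named. I recommend ordering enough animals for all four groups.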